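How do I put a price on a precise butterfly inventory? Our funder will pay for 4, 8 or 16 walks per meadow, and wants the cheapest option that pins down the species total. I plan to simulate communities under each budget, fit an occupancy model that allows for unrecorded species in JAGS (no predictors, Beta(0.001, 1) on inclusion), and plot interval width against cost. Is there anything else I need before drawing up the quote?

Compare chains with opposite starts before you let any interval width onto the cost curve. In this setup, with unrecorded species initially excluded, the surveys that find almost everything give the worst richness R-hats. Your dearest option may therefore look the least trustworthy. Dropping those fits would remove your most successful inventories, while accepting them all could mistake a stuck chain for precision.

Wherever richness R-hat remains over 1.1, view the individual traces and check the community occupancy and detection parameters apart from richness. Add a chain that begins with every unrecorded species included, keep the burn-in unchanged, and make a table of richness by chain. Just extending the run may get you nowhere.

Keep a width, with its R-hat, if the community parameters converge and all chains stay close to the recorded count except for fleeting jumps. Mark the fit unresolved if chains dwell at different values or remember their starts, and show the unresolved share for each budget.

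You know the simulated truth, so also count the species each survey misses. Quote for the cheapest budget that misses acceptably few, supported only by the widths that passed.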